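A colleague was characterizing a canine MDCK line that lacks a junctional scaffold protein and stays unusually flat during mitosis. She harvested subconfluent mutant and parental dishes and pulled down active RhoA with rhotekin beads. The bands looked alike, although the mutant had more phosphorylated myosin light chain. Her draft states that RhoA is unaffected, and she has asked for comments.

Repeat the pull-down on cells held in G2, with asynchronous and thymidine-blocked dishes alongside. Only a minority of growing cells are about to divide, so similar bands cannot exclude a large increase just before mitosis. Start with about 9 µM RO-3306 for 16–20 hours, adjusting until DNA content shows similar enrichment in both lines without cell death. Lyse before any recovery period, and compare the lines within each treatment. The affected phase, if any, is unknown for this mutant. For now, the draft should report only that asynchronous cultures showed no difference.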